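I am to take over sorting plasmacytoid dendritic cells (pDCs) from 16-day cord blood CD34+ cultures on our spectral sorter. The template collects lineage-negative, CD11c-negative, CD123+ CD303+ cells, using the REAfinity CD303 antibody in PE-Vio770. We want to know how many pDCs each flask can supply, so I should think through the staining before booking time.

That template would collect too many cells. Without thorough blocking, CD303 on the CD123-intermediate population is mostly nonspecific, even with this Fc-engineered antibody. It takes both human IgG and True-Stain Monocyte Blocker to reduce this conjugate's signal significantly.

I will titrate our IgG and test that pair on one split sample beside no block, our current block, IgG, TruStain FcX, and IgG plus TruStain, reading CD303 separately at each CD123 level. Any stubborn intermediate signal needs a CLEC4C mRNA check in sorted cells. After a selective drop, I will try collecting only CD123-high cells that keep CD303, an unproven gate that sacrifices a few TLR9-responsive cells and likely precursors.

Why do the intermediate cells stain at all? Probably because CD64, the high-affinity IgG receptor, catches antibodies by their Fc region or cyanine dye. These cells carry far more CD64 mRNA than CD123-high cells do. Spectral unmixing cannot remove antibody that is really bound.

I will sort with the block that selectively strips their signal and treat the cells that lose it as CD303-negative.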